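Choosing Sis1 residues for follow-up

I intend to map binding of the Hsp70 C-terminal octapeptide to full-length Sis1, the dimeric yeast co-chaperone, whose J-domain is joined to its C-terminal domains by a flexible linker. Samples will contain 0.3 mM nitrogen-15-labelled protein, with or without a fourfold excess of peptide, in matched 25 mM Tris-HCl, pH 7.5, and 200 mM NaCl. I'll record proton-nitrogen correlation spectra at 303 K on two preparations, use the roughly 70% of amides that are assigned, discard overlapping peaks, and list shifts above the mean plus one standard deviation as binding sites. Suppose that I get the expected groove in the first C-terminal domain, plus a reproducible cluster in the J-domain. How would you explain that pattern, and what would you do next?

An amide shift reports a changed environment, so the J-domain cluster could arise without peptide contact. Binding in the C-terminal groove is unlikely to transmit a structural change along a long, flexible linker. It could, however, release a transient contact between the domains. To explain a clear cluster, that contact would need to be appreciably populated and displaced by peptide, which is possible but requires two extra assumptions.

Direct contact is simpler. The EEVD peptide is strongly acidic, the J-domain has a basic face around helix II, and roughly 1 mM peptide remains free. Even a dissociation constant of 5 mM would give roughly 15% occupancy, enough for small, reproducible shifts in a domain with sharp peaks. The salt will weaken this attraction without necessarily abolishing it.

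Acid carried in with the peptide could also move peaks near the HPD histidine. Several millimolar acid would matter in this Tris buffer, but if the final samples are matched in pH, this explanation falls away.

The likeliest reading is therefore the expected groove plus a weak, direct, largely electrostatic J-domain site, whose biological importance remains open. The next step is to titrate the isolated labelled J-domain with pH-adjusted peptide. The same shifts would confirm direct binding, whereas their loss would point to interdomain contacts or a site requiring the adjoining linker. In full-length protein, indirect shifts should saturate with the groove, while a weaker site should keep titrating. Exposed residues confirmed in this way are the ones to mutate.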